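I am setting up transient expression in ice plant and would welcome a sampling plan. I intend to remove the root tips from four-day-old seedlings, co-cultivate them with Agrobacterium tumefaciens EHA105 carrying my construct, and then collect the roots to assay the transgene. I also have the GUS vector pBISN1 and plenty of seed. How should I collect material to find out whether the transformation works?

A transient signal arises where plant cells both receive the DNA and express it well enough to detect, and that can be far from the wound. In ice plant seedlings infected at three to five days with EHA105 carrying pBISN1, tip removal makes more seedlings stain for GUS. The blue, however, is mainly in the cotyledons, less often in the hypocotyl, and absent from the roots. Your root harvest could therefore make a working construct look broken.

Keep the cut. Induce the bacteria in acidic AB-MES medium with 200 µM acetosyringone, and resuspend them in Murashige and Skoog medium at 2.5 × 10⁹ cfu/mL. Co-cultivate for two days, wash, and allow one day of recovery with timentin.

Your construct may not follow the pBISN1 pattern, so divide one infected batch into cotyledons, hypocotyls and roots, and assay equal amounts of each. Use a readout that leftover bacteria cannot make, such as a spliced transcript. Cotyledons are the first candidate, and a blank root sample does not show failure. Collect the main harvest from whichever organ gives the strongest signal.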